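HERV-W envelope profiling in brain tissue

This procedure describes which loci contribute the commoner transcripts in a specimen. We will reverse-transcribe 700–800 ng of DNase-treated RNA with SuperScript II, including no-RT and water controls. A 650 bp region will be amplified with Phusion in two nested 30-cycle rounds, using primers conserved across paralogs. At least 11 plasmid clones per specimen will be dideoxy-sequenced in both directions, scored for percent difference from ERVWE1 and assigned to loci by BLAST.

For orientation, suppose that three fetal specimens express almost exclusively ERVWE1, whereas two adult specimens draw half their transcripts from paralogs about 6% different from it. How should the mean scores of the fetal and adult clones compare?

Your score counts mismatches from ERVWE1, whatever their origin, so the useful question is what you would see if every transcript came from ERVWE1. Reverse transcription and 60 PCR cycles would still introduce some changes, and cloning would preserve them. As rough estimates, SuperScript II makes one error per 15,000 bases, and Phusion makes one per million bases per doubling. Even allowing 60 full doublings, that totals about 0.01%, or one change per dozen clones. Reading both strands removes most base-calling errors. A 6% paralog differs at about 39 positions, so these errors would have to be hundreds of times commoner to mimic one, and they affect both age groups anyway.

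Residual genomic DNA could supply real paralog sequences, but DNase treatment and clean no-RT controls carried through both rounds would exclude that. Template switching between similar paralogs is more plausible after so many cycles. However, chimeras mostly redistribute existing differences among clones, so they can blur a BLAST assignment while barely moving the mean.

The adult clones should therefore score clearly higher, averaging about 3% (half near zero and half near 6%, or about 20 differences per clone overall), while the fetal clones should average close to zero, allowing for an occasional error or allelic variant. With 11 clones, an individual adult mean could easily fall between 2% and 4%, but the contrast should remain obvious and would reflect a real difference in the loci expressed.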